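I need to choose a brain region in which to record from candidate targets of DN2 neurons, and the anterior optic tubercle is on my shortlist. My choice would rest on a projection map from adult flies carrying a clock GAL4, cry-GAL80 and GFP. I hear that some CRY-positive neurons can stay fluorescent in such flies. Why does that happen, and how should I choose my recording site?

The effect is real, but its cause has not been established. With at least one driver, s-LNvs and DN1as stay labeled alongside DN2s. They might make too little GAL80, or the transgene might be silent in them or come on late.

You can choose a site without resolving that. Stain about ten brains per genotype, with and without GAL80, for PER and PDF. Hold the imaging settings and a bright, non-stochastic reporter constant, and tally labeled cell bodies for each group the driver covers. If unwanted groups remain, set aside the branches matching their known single-cell anatomy and treat the rest as a draft DN2 map.

That approach recovers both main branches, but your shortlisted region is where it disagrees with other evidence. The anterior branch appears to enter the tubercle in mixed labeling, yet ends before it with narrower drivers and in an electron microscopic reconstruction. The extra cells may or may not be responsible, since drivers and reporters differ too. Set the tubercle aside, and record where Clk9M-GAL4 with Pdf-GAL80 confirms that DN2 fibers end.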